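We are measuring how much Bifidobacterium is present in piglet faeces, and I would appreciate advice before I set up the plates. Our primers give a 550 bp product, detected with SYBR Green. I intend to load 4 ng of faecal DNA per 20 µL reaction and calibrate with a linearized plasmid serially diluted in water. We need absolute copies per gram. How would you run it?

Long SYBR targets can amplify less efficiently in wells with almost no DNA, so your standards may lag and inflate the faecal counts, even with a convincing standard curve. Add non-target DNA, such as pUC19 checked for primer sites, to the entire master mix at 0.05 ng/µL final. Then fit each well's baseline-corrected log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1), and standards should match samples. Evidence is limited and mixes differ, so compare with and without the addition.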